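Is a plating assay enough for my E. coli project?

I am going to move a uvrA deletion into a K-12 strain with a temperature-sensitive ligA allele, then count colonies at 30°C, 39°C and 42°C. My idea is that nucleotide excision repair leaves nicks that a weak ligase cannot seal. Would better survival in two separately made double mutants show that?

Best answer: No, because the survivors might have more ligase. That happens in budding yeast when RAD14 is deleted in cdc9-1, and rebuilding can reproduce it. It isn't established for bacteria, but is worth checking.

Recheck growth with fresh transductants. Then immunoblot LigA, with a loading control, in wild type, the ligA mutant and those same isolates after shifts to the restrictive and rescue temperatures. Extra LigA means reporting rescue associated with restored protein. Blame excision repair only if LigA stays depleted, deleting uvrC also rescues, and putting uvrA back removes the benefit.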